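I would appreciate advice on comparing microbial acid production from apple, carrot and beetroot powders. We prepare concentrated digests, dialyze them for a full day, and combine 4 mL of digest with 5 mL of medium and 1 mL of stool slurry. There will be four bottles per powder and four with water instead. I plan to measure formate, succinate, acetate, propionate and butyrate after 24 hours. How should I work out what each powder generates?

Concentrated digest makes up 40% of your cultures, so every 1 mM of acid left after dialysis adds 0.4 mM before the bacteria do anything. Acids can persist despite a day of dialysis, and the water bottles cannot account for those supplied by a powder. Comparing endpoints could therefore make a declining acid look like a product. The essential addition is a starting sample from each bottle.

1. Take the water control through digestion and dialysis too. Save some of every digest, the medium and the slurry.
2. Sample all sixteen bottles immediately after inoculation. Centrifuge without delay and freeze the supernatants.
3. Sample again at about 5, 10 and 16 hours, and finally at 24 hours. Formate and succinate may rise early and be consumed later.
4. Compare each powder with the control at time zero, separately for all five acids. Do not assume that carrot and beetroot share a baseline.
5. Compute ΔC = C(t) − C(0) within each bottle. The powder's effect is its mean ΔC minus the control's mean ΔC.
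6. Assay the saved components. Your measured baseline should match 0.4 × digest concentration + 0.5 × medium concentration + 0.1 × slurry concentration.
7. Report starting values, corrected changes and uncertainty across bottles. Describe the changes as net, since acids are consumed as well as made. Close replicates do not rule out carryover.

If starting samples are lost, estimate them with step 6, using stored digest or, less reliably, a fresh preparation. Failing that, give final concentrations only, explain that production and carryover cannot be separated, and do not rank the powders by production.

The evidence that acids survive dialysis is narrow, and the cause is unsettled. If your measured starting differences prove negligible relative to the effects you care about, simple endpoint subtraction will serve.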